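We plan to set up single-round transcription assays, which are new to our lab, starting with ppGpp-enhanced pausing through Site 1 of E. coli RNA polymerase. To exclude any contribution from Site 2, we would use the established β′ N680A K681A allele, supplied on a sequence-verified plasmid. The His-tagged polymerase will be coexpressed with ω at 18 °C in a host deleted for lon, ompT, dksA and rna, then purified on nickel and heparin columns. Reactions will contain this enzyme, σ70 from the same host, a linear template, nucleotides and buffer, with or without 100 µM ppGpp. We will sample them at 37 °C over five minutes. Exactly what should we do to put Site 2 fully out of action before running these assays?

What does Site 2 need in order to work? It forms at the interface between the β′ rim helices and DksA, with both proteins contributing to ppGpp binding. Polymerase without DksA therefore has no functional Site 2.

Should I worry that N680A K681A leaves some residual activity? I would consider that if DksA were present, but none is being added to these reactions.

Could DksA arrive unnoticed? From an ordinary host, I might suspect carryover with the polymerase or σ70. Here both come from a dksA deletion strain, and the template, nucleotides and buffer supply no protein.

What if chromosomally encoded, wild-type β′ gets into the preparation? That could happen, depending partly on which subunit carries the tag, but those molecules would also lack DksA. They would have no working Site 2 either.

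Could another secondary-channel protein stand in? Traces of GreA or GreB could affect backtracked pauses, but they lack the ppGpp-binding surface of DksA, so I would not expect them to rebuild the site.

Does any of this compromise the site you want to study? Site 1 lies far away, between β′ and ω, and does not require DksA. You are coexpressing ω, and 100 µM ppGpp is a reasonable concentration for occupying it. The size of the pausing effect will depend on your template and nucleotide concentrations, but neither can restore Site 2.

So what would I do to put Site 2 fully out of action? I would do nothing further. The absence of DksA already accomplishes that, and the two substitutions are a redundant safeguard. I am highly confident that Site 2 will contribute nothing, so purify the enzyme and run the assays as planned.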